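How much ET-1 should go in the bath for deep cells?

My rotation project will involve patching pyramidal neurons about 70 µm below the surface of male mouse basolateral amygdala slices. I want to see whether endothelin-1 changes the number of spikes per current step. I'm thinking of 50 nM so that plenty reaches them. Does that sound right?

Begin at 200 pM, which reduces firing in these neurons while leaving spikes to count. Even 1 nM eliminates evoked spikes, and you're proposing fifty times that. There are also less definite signs that nanomolar doses constrict vessels and make recordings unstable. Silence might be true inhibition, but a vehicle control won't establish that.

If you later go higher, watch for tissue movement and follow resting potential, series resistance and input resistance. Accept silence as inhibition only in a steady, healthy cell whose spikes return with larger steps or washout. For now, make up 200 pM.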